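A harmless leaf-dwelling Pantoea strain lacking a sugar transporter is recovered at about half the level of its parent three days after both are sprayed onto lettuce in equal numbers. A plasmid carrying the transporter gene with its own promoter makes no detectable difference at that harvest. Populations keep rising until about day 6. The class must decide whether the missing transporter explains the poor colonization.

Extend sampling well into the population plateau before deciding.

1. Why is day 3 insufficient? Plasmid rescue can appear long after the defect, even with the native promoter.

2. What should the class run? They should compete mutant and complemented strains separately against the parent, harvesting around days 3, 6 and 14, with the last designated primary beforehand.

3. What would demonstrate rescue? The complemented strain must significantly outperform a mutant that is still impaired that day. Evidence for the delay is thin and comes from Pseudomonas effectors, so this time course must establish Pantoea's timing.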